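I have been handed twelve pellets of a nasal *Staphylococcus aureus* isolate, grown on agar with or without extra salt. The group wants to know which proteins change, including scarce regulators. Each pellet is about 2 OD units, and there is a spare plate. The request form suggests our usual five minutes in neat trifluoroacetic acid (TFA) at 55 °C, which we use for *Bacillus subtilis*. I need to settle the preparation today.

Scarce regulators need depth, and I cannot infer that from *Bacillus* just because both organisms are Gram-positive. With *S. aureus*, this acid treatment could leave me about a third of the peptides I would identify after bead-beating. Would plating or a protein assay warn me? No, both could look fine. I need peptide identifications from this isolate.

My default will be bead-beating. I will heat each pellet in 500 µL of 2% SDS at 95 °C for 10 minutes, then beat with 0.1 mm silica for three 45-second cycles at 6.5 m/s, resting 90 seconds between cycles. After spinning for 5 minutes at 10,000 × g, I will take 20 µg of supernatant protein through SP3 magnetic-bead cleanup, reduction, alkylation and trypsin digestion. Inactivation gets its own check.

The deficit is poorly characterised across strains, so I will split the spare plate's growth between both methods in triplicate. Peptide loads and acquisition must match, and match-between-runs stays off so that borrowed identifications cannot fill gaps. Only comparable depth would persuade me to use TFA.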